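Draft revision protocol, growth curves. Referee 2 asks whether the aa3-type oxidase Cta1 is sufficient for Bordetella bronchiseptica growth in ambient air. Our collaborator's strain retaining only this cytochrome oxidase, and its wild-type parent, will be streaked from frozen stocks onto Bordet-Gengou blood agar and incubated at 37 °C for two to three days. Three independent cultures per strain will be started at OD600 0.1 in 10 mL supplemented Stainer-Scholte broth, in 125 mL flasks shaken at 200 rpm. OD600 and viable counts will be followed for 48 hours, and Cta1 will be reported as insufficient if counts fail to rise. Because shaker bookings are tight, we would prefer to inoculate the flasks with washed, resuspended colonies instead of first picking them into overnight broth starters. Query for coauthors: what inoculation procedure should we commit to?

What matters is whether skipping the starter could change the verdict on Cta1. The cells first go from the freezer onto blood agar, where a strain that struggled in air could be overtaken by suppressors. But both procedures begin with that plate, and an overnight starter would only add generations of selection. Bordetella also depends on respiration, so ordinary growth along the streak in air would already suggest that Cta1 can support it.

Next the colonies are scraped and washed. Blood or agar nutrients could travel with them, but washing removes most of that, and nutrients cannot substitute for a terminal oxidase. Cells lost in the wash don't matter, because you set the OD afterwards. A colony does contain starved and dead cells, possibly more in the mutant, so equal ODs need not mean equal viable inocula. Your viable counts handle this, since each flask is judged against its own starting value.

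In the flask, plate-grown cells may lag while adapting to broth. Forty-eight hours should cover an ordinary lag, but what would I conclude if the counts stayed flat? The inoculum would itself have grown in air with only Cta1, so calling that oxidase insufficient would conflict with the plate it came from. The failure might belong to the broth or to the transfer, and a starter picked from the same plate would not separate those.

I would have had no reason to predict such a failure. It is a quirk seen in limited experiments on this particular strain, which does not grow in Stainer-Scholte broth when taken straight from Bordet-Gengou agar, yet grows much like wild type after a passage on Stainer-Scholte agar. The cause is unknown.

Commit to that passage for both strains. Allow the mutant three days on blood agar, starting the parent a day later, then restreak once on supplemented Stainer-Scholte agar at 37 °C, provisionally for two to three days. Wash and resuspend those colonies to start three independent flasks per strain at OD600 0.1, so no starter booking is needed. Include one mutant flask inoculated at the same density directly from blood agar. If only that flask fails, the previous medium is responsible, and the verdict on Cta1 should come from the passaged cultures.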